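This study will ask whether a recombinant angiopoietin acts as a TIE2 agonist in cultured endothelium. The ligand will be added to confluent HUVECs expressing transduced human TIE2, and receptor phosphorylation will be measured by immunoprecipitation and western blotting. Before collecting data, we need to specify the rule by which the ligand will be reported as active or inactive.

A clear band will establish activity, but a faint one cannot exclude it. Mouse Angpt4 blots weakly here yet activates junctional TIE2, although whether other ligands do so is unknown. We will therefore stain for total and phospho-Tyr992 TIE2 after one hour at 500 ng/ml, including unstimulated and ANGPT1 controls. The confocal phospho-to-total ratio will be measured at a few hundred junctions per condition, from random cells across repeats. A rise over unstimulated cells will count as activity. If only ANGPT1 responds, we will test spheroid lumen enlargement before reporting inactivity.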